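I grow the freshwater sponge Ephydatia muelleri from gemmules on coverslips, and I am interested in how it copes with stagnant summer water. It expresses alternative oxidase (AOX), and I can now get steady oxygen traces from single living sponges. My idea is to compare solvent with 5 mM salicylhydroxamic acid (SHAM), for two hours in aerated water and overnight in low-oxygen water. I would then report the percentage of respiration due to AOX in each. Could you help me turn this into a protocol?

Build the experiment around what SHAM removes when cyanide (KCN) is present. Solvent minus SHAM assumes that all other oxygen use holds steady. Yet in intact, unstressed animals, a high dose of either drug can push consumption to around two or three times normal, and hypoxia can turn that rise into a fall. You could get a negative AOX share in aerated water and a misleading positive one at low oxygen. Labs have had mixed results, so test whether your sponges behave this way.

1. Pilot several SHAM doses, alone and with KCN. Choose the lowest that maximally suppresses cyanide-resistant uptake. There may be no effective dose free of stimulation.
2. At each oxygen level, assign about ten sponges apiece to vehicle, SHAM, KCN and both. Match solvent and pH, and follow your lab's cyanide safety procedures.
3. Include sponge-free blanks for every treatment, remembering that they miss side reactions requiring tissue.
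4. Use one exposure time throughout. Otherwise, duration is confounded with oxygen level.
5. Model the drug-by-oxygen interaction, accounting for sponge mass and run date. Report each single drug as a signed change from its own condition's vehicle.
6. Calculate **apparent AOX capacity = rate(KCN) − rate(KCN + SHAM)**, and list rate(KCN + SHAM) as residual consumption. Capacity can exceed the entire vehicle rate and still relies on SHAM being specific. Measuring normal AOX flux takes oxygen isotope discrimination.
7. Withhold pathway percentages if either drug stimulates uptake or their separate reductions total well over 100%. Even a flat SHAM response may hide inhibition offset by stimulation.
8. If SHAM raises uptake, see whether catalase suppresses the rise, which would implicate peroxide. That explanation remains untested in animals.
9. Assess responsiveness, such as contraction, along with lipid and protein oxidation, since damage can occur without a change in respiration. Attributing those effects firmly to AOX requires a second inhibitor or a knockout.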